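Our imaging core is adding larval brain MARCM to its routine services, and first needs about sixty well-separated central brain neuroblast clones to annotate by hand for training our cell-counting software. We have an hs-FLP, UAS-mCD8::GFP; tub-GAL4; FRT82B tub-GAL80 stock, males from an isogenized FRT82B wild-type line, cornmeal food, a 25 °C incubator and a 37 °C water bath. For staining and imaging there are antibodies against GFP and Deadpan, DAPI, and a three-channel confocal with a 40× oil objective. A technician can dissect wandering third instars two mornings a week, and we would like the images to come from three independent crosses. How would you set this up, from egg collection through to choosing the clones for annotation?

Your stocks suit standard wild-type MARCM. Recombination at FRT82B produces a daughter lacking GAL80, and when that daughter is the neuroblast, its subsequent lineage expresses GFP. Taking virgins from the MARCM stock gives both sexes of offspring the X-linked hs-FLP and reporter. If the stock carries balancers, some larvae will be unable to form clones, which costs only a little yield.

Timing matters because recombination needs dividing cells. Most central brain neuroblasts are quiescent at hatching, so a very early shock risks favouring mushroom body lineages, while a late one leaves small clones and lingering GAL80. Shocking about a day after hatching leaves roughly three days for growth and labelling. I cannot predict your exact clone frequency, but crowding is unlikely to be limiting when you can simply pass over touching clones. Deadpan also marks intermediate progenitors in type II lineages, though their small size distinguishes them from neuroblasts.

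Set up three separate crosses of about thirty virgins and fifteen FRT82B males at 25 °C. Collect eggs on cornmeal food for four to six hours, five days before each dissection morning. About 48 hours after laying, submerge the vials to above the food line at 37 °C for 30 to 45 minutes, then return them to 25 °C. Dissect wandering larvae, non-Tubby if TM6B is present, starting with about twenty per cross. Fix in 4% formaldehyde for twenty minutes, stain for GFP and Deadpan with DAPI, and mount with spacers. Take 40× stacks through each whole clone at steps of about 0.5 to 1 µm. Choose about twenty central brain clones per cross, each with one large Deadpan-positive neuroblast and its attached progeny, fully within the stack and clear of other labelled cells, and keep collecting on the same schedule until you have sixty.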